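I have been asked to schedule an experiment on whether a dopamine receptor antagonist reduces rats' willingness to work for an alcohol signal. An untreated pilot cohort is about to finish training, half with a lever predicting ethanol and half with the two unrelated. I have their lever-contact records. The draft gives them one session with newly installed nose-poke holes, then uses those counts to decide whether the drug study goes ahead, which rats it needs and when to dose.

I can't measure a drug's suppression of a preference unless untreated rats show that preference. With ethanol cues, it may be absent at first and present only in certain later sessions. The draft could make me cancel a sound project or dose on an uninformative day. The pilot needs about four daily tests.

It may also be only the sign-trackers that respond, so on day 0 I'll identify them from lever contacts, before seeing any pokes.

On day 1, the port comes out and the holes go in. I'll let everyone explore briefly with no cue or drink, and balance active sides from those counts. The length needs piloting, as I want poking to ease off but survive. Could this replace the extra tests? No, the first test can be flat even after habituation. Exploration isn't a proven cause anyway, and slow acquisition could look the same.

Days 2 to 5 are ethanol-free tests. I'll program a 2.5-second lever for each of the first three active pokes, then variable-ratio 2, leaving the other hole without consequence. Each rat gets 30 minutes from its first active poke, with a 60-minute cutoff if it never starts.

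My daily measure is the paired rats' active-minus-inactive score minus the unpaired rats' score. I'll put group, hole and session in one analysis, write down contrasts beforehand, include sign-trackers versus other paired rats, and correct for multiplicity. I'll examine both holes throughout in case preference fades, and test any change directly. Touching the earned lever shows only attraction, so I'll log it separately. Any correlation with earlier sign-tracking stays within groups.

How sure am I of the delay? It comes from a single laboratory, and others routinely get food-cue effects in one session without describing habituation. This pilot is my local check. I'll choose the drug study's animals and dosing window once all four tests are in.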